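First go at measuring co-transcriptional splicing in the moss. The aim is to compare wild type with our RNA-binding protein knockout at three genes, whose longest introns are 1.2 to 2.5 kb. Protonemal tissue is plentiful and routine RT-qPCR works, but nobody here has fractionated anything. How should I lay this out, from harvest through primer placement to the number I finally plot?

I'd isolate chromatin-associated RNA and plot the fraction spliced for each intron by RT-qPCR. Practise on wild type first, then process four independent cultures per genotype in matched pairs.

Harvest seven-day protonemata at a fixed time of day, blot very dry, and grind 1 to 2 g in liquid nitrogen. Using Arabidopsis conditions as a starting point, suspend in 15 ml of cold Honda buffer with RNase inhibitor, filter through Miracloth and spin at about 2,500 g for five minutes. Wash until the pellet is pale. Resuspend in 50% glycerol buffer, add an equal volume of 1 M urea, 300 mM NaCl and 1% NP-40 in HEPES buffer, leave on ice for five minutes and pellet the chromatin. Extract with TRIzol, dispersing the pellet thoroughly, and treat twice with DNase.

Save each fraction during the pilot. Chromatin should contain histone H3, lack cytosolic UGPase, and be strongly enriched for unspliced RNA relative to total RNA.

For each gene, assay the longest intron and one other. Use a common reverse primer in the downstream exon, with one forward primer near the intron's 3' end and another spanning the exon junction. Aim for 80 to 150 bp products and 90 to 110% efficiency, and confirm that the spliced pair doesn't amplify genomic DNA. Reverse transcribe about 500 ng with random hexamers, always including no-RT controls.

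Convert Cqs to copies using synthetic standards, then calculate spliced divided by spliced plus unspliced. Putting both targets on one standard fragment guarantees equal copy numbers. Plot each culture as a point, and report the genotype difference with its confidence interval.

Mature mRNA on chromatin inflates this fraction, so confirm any difference by priming the RT in a downstream intron or just beyond the poly(A) site. That also works on total RNA if fractionation proves troublesome.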